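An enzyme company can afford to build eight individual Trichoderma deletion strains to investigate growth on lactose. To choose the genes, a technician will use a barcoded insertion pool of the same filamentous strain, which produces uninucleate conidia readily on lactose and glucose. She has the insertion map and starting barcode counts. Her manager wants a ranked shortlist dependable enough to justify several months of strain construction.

**1. Most people would first rank genes using shake-flask mycelium. What is the risk?**

Replicate scores may correlate at only about 0.1, so chance could choose many of the deletions.

**2. What should supply the ranking?**

She should plate conidia on lactose agar and sequence the next crop of conidia, scoring log2(final/starting relative abundance). Correlations near 0.6 are plausible, but evidence is narrow, so she should check pilot replicates.

**3. How can she avoid shortlisting general sporulation genes?**

She should run matched glucose plates and keep genes depleted against both those and the starting pool.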